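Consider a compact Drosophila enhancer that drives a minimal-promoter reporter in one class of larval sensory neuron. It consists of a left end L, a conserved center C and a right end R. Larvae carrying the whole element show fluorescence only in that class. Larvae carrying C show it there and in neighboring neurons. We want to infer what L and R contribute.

Fluorescence reflects the combined action of bound activators and repressors, which depends on their neighbors and spacing. Write target expression as E(left, center, right).

Trimming measures E(none, C, none), with C joined directly to the vector. Substitution measures E(X, C, Y), where X and Y match the lengths of L and R. These are different inputs, so the first can be positive while the second is zero. Nor need C alone work as it does in E(L, C, R), especially given the extra neurons.

It follows that both operations must be measured. Starting from the shortest specific fragment, delete and substitute L, R and both. Score target and other cells separately, and test C reversed. Split and block-mutate C to expose opposing activities, then repeat informative mutations between native flanks.

Since X or Y could introduce a repressor site, try second replacements and intermediate native truncations. That accident is less likely if each substitution silences independently. Verify silence in several marked lines beside the intact element.

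This argument shows that disagreement is possible without giving its frequency. Conclusions hold only for the contexts measured.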